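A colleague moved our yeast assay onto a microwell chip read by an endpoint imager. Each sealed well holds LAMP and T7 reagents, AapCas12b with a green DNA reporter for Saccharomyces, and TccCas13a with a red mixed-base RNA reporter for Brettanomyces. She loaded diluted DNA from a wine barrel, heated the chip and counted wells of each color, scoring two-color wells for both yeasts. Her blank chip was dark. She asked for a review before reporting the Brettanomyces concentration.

The red count needs another control. Partitioning separates templates, but every well still contains both enzymes and both reporters. Activated AapCas12b can cleave mixed-base RNA, so a well holding only Saccharomyces DNA may glow in both colors. A blank chip never activates the enzyme and cannot expose this.

The effect is not seen in every setup. Load a chip with the complete mixture and plenty of pure Saccharomyces target, then compare its red intensity with the blank. If red stays at baseline, the design can stand. If it rises, repeat without Cas13a. Red that persists and depends on activated Cas12b calls for a different reporter, and the barrel must be measured again.

In that event, give AapCas12b a poly(T) DNA reporter and detect Brettanomyces with HheCas13a and poly(U), which AapCas12b spares. HheCas13a does not always perform in one pot, so screen primers and guides and confirm usable signal on the chip. Keep TccCas13a only for an internal control. Finally, confirm that Saccharomyces alone leaves the new Brettanomyces channel dark.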